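The proboscis extension test is meant to reveal what a honeybee has learnt. After training on a blend, however, bees may answer every component equally until the odours are diluted. A concentrated odour probably elicits the reflex however weak the memory. In general, equal responses to powerful prompting need not reflect equal underlying strength.

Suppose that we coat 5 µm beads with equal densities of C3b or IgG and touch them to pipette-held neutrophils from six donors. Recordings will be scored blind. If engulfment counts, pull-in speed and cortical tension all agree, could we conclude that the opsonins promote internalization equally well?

These cells are also strongly prompted, which can bring unequal stimuli to the same outcome. The opsonin stands for the memory, and imposed contact for the undiluted odour, although contact is only a suspected cause. We could conclude that engulfment proceeds similarly once begun. Claiming equal efficiency would overrate C3b, since in suspension many bound C3b beads remain outside while most IgG beads enter.

Whereas the bee test needs dilution, this one needs a different format. Mix ten fluorescent beads per cell freely at 37°C for 10–25 minutes, with coatings below the uptake plateau. Chill and divide each sample, and quench external beads in one portion, checking that free beads lose their signal. Within each donor, rank the opsonins by the proportion of mean cell-associated fluorescence that remains.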